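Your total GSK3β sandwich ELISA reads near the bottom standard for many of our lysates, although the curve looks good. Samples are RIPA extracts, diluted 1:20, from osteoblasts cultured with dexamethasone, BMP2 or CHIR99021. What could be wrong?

My best bet is that 1:20 is too dilute for these lysates. Osteoblast cultures can yield little soluble protein, and a 0.5 mg/mL extract ends up at only 25 µg/mL. A good curve shows that the reagents work, but says little about your samples.

These are the causes I would consider, in order:

1. There is too little protein per well. Measure it by BCA and try a lower dilution. For future harvests, use about 100 to 150 µL of buffer per six-well dish well.
2. RIPA is suppressing the signal. SDS and deoxycholate can impair antibody binding, especially as you dilute less. Use the kit's recommended lysis buffer or one with 1% Triton X-100 or NP-40, and match the buffer concentration in the standards.
3. Extraction is poor or the protein has degraded. Differentiated osteoblasts are embedded in collagenous matrix, so scrape thoroughly, sonicate briefly on ice with fresh protease inhibitors, and freeze single-use aliquots.
4. The CHIR99021 samples contain less GSK3β. A day or more of treatment can lower the protein as well as inhibit it, though this is uncertain in osteoblasts. Check whether the low readings cluster in that group, since it would not explain low values in the others.
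5. The antibodies recognise your species poorly. This is less likely because GSK3β is well conserved, but check the datasheet.

To separate these on one plate, run a low and a higher-reading lysate in duplicate at 1:2, 1:5, 1:10 and 1:20. Spike a second set with a mid-range amount of standard, and include equally diluted RIPA with and without the spike, plus a positive lysate such as HeLa.

If recovery is 80 to 120% and the dilution-corrected values agree, simply use a dilution that reads within the curve. Poor recovery that improves with dilution means interference. If recovery is good but the samples stay low, blot 20 µg for GSK3β. A strong band points to an ELISA recognition problem, so send us the blot, plate data and lot number. A weak band points to extraction or low abundance.

Finally, compare treatments per mg of protein against matched vehicle. Judge whether CHIR99021 worked by a rise in β-catenin, since total GSK3β may or may not fall.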